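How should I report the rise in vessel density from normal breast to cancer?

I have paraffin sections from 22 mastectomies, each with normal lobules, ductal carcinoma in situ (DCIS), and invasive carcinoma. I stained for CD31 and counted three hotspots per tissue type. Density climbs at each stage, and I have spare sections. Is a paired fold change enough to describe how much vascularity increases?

Check your baseline first. Most normal lobular capillaries can be CD36-positive with no detectable CD31, while carcinoma vessels generally show the reverse and DCIS has both kinds. You could be undercounting lobular vessels, perhaps up to threefold. Von Willebrand factor misses the same capillaries.

Costain your spare sections for CD36 and CD31 in separate channels, adding vimentin to help reject CD31-positive plasma cells. Titrate CD31 on lobular capillaries and set thresholds against no-primary controls. Replace hotspots, which can bypass capillary beds, with separately sampled intralobular, interlobular, and tumor stroma.

Confirm that CD36-only structures are vessels by finding single-file red cells, laminin sheaths, and connections to CD31-positive vessels. Exclude adipocytes by shape and merge pericytes with their vessel. Then **count every vessel carrying either marker once**, divide by area, and calculate your paired fold changes. Report the CD36-only, CD31-only, and double-positive shares too.

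Findings are mixed across labs, so measure the effect in your own slides. If m is the CD36-only share of all vessels, CD31 alone inflates your ratio by (1 − m in tumor) / (1 − m in normal).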